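Laboratory stocks and vectors often do more than their labels say. Certain fission yeast genes favor their own inheritance by killing spores that lack them. During ordinary crosses, a related gene can become an antidote, probably by copying part of the killer's sequence. In that stock, the killer appears weak.

In budding yeast, a stock plasmid used to install a cross-linking amino acid includes a transfer RNA gene that reportedly impedes installation, possibly through codon misreading. Real protein contacts can go undetected. Each background makes something functional seem deficient.

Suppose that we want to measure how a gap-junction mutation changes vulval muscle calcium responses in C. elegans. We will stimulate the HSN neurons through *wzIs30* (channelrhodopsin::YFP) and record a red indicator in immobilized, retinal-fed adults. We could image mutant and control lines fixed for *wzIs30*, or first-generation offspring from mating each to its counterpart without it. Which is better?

Both options depend on an engineered component being a neutral input. If that component impairs an early step, everything downstream looks defective. The transgene stands where the antidote and plasmid stood, and a small calcium response could be blamed on muscle coupling when the stimulating neuron was malformed.

The offspring are better. In some animals, homozygous *wzIs30* disrupts HSN development, by an unknown mechanism, and a matched control cannot correct for greater susceptibility in the mutant. The yeast nuisances can be deleted, but this transgene must stay, at one copy. Use *wzIs30*-homozygous fathers and otherwise identical mothers lacking it, so that YFP identifies heterozygous daughters. Make fresh crosses for each experiment, and verify HSN cell bodies, processes and vulval synapses in every genotype, including rescue lines.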